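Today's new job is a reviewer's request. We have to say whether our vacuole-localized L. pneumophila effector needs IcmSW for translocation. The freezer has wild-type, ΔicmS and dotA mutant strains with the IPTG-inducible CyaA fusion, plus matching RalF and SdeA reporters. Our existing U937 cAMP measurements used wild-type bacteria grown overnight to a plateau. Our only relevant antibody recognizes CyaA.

Simply adding the mutant to our overnight routine is tempting, but it would confound the answer. Cells lacking IcmS break down DotL, the coupling protein, as they reach stationary phase. Our effector could look dependent merely because the machine is failing, however closely I match the cultures.

Since secretion is already functional during exponential growth, I should start IPTG in early exponential phase and take the bacteria about 2.5 hours later, in late exponential phase, with density still climbing.

How will I know I'm early enough without a DotL antibody? RalF doesn't need the adaptors, so it can mark the window. I'll check fusion levels with anti-CyaA, spin equal numbers of washed bacteria onto the cells, and measure cAMP at one hour. For each fusion I'll calculate (ΔicmS − dotA) / (wild type − dotA). If RalF is well under one despite equal expression, induction and harvest both move earlier. Once RalF is close to one and SdeA is much lower, our effector's ratio can go to the reviewer.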